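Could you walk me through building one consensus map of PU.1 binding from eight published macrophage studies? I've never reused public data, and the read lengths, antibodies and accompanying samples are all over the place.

Reprocess everything from raw reads through one pipeline, call peaks within each study, and keep sites that several studies support. Published peak lists reflect different thresholds, while pooling reads lets the deepest study dominate.

Start with a spreadsheet from GEO and the SRA Run Selector, recording species, macrophage source, treatment, antibody, read length, replicates and controls. Keep one species and untreated, wild type cells. Download with nf-core/fetchngs or Galaxy, and merge runs belonging to the same sample, since these are easily mistaken for replicates. Take one study all the way through first.

Remove adapters, use only read 1 from paired data, and crop to a common length, usually 36 to 50 bases, to equalize mappability. Align to one genome build with Bowtie2, then remove duplicates, reads with mapping quality below 30 and ENCODE blacklist regions.

Call peaks with MACS3 at q = 0.01, fixing each library's fragment length with --nomodel --extsize. Since the controls vary, start without them so that all studies are treated alike. Then repeat with each study's own input, or IgG if it is reasonably deep and complex. Controls can remove artifacts but can also add many weak peaks, probably by underestimating local background, so inspect the peaks unique to each run. If a control mainly adds flat, motif-poor peaks, keep the no-control list, minus sites with obvious control pileups. If it removes artifacts or adds convincing peaks, use those calls to check the final map. Flag studies with no control.

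Good samples typically give tens of thousands of peaks, over 5 percent of reads in peaks and a strong central PU.1 motif in HOMER. Drop those lacking the motif, which is your best common check across antibodies.

Within each study, keep peaks found in at least two replicates, using a stricter threshold for unreplicated studies. Resize them to 200 bases around their summits, group overlaps across studies, and center each site on the median summit. Give each study one vote. I would require three of eight for the main map and six for a high-confidence core, including at least one study checked against a good input.

Finally, cluster samples by normalized counts at these sites and rebuild the map leaving out each study in turn. If cell lines or one antibody stand apart, report those sites separately. Keep the supporting studies in the final BED file, so changing the cutoff is just a filter.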